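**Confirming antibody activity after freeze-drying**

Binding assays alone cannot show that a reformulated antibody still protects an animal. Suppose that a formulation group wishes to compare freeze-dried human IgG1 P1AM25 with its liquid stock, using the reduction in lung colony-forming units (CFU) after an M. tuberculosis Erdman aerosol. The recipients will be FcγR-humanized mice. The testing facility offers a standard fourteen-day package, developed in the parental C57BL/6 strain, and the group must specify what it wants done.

Request a lung harvest at about day 21, unless the facility has counts from its humanized colony that justify day 14. Specify an inoculum of about 18 CFU and two intraperitoneal injections of 50 μg, the first a day ahead of infection and the second ten days after it. Include an isotype control group of the same mouse strain. Under these conditions, active P1AM25 reduces lung burden to roughly a tenth of the control value. It gives no significant spleen protection at this time, so spleen counts should not decide the comparison.

The standard package assumes that the two mouse strains reach the same burden at the same time. In fact, lung counts in untreated humanized mice are below those of the parental strain after a fortnight, and become comparable by four weeks. A reduced baseline can compress the measurable effect, making a partly inactivated preparation harder to distinguish from an intact one.

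Confirm that the liquid stock gives its expected reduction at three weeks, and judge the freeze-dried material against it in the same run.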